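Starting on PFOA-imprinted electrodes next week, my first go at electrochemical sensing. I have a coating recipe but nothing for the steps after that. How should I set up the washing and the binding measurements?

Wash with methanol and water, then measure binding as the drop in a redox marker's current, since PFOA itself is not electroactive under ordinary conditions. Prepare at least three imprinted electrodes and three controls coated without PFOA, and treat them identically. Record the marker signal when bare, coated and washed. You want a large peak, then almost none, then partial recovery mainly on the imprinted electrodes.

Start with 1:1 methanol and water, stirring gently for three 10 minute washes in fresh solution. Rinse with water, soak in buffer for 10 minutes, and measure. Repeat until successive readings agree within about 3%. If the controls also recover strongly, check the marker as described below. If that doesn't help, you are probably damaging the film, so use less methanol or shorter washes. For screen-printed electrodes, check solvent tolerance on a spare first.

A good starting marker is 1 mM ferrocenecarboxylic acid in pH 7.4 phosphate-buffered saline. Run differential pulse voltammetry from 0 to 0.6 V versus Ag/AgCl, with 50 mV pulses and 5 mV steps. Binding only shows if the washed film still hinders the marker, and a very thin film may barely hinder a ferrocene despite blocking it before washing. If the peak returns almost to the bare value or the response to binding is weak, try 5 mM ferri/ferrocyanide from −0.2 to 0.6 V, as it is more sensitive to surface blocking. Start with it if your recipe gives a thin, negatively charged film. The best marker depends on the coating, so keep whichever gives the larger binding response over the controls, even if its peak is smaller.

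For binding, incubate for 15 minutes in buffer, rinse for five seconds, and measure. Do this blank three times to establish drift, then repeat with PFOA from 0.1 nM to 10 µM in tenfold steps, lowest first. Plot percentage current loss against log concentration, and add points where it changes most. A convincing response exceeds both drift and the controls. If rinsing seems to erase it, add PFOA directly to the marker solution. Then check selectivity with PFOS and octanoic acid.

Use polypropylene containers and avoid PTFE stir bars and cap liners, which can add or adsorb PFOA. Keep coating equipment away from dilute standards, because a little carryover will swamp them. PFOA is carcinogenic, so buy it in solution if possible and collect all washes as PFAS waste.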